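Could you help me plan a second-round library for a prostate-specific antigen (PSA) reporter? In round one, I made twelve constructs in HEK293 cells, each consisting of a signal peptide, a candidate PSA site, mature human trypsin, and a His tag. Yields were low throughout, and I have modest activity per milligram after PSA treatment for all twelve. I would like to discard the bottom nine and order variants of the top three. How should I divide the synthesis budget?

Spend the first part on rebuilding round one. Your constructs lack trypsinogen's acidic, enterokinase-cleavable propeptide. Omitting it can lower expression and cut activated trypsin activity severalfold, so you could be discarding good sites. Normalizing per milligram cannot correct this, because equal mass need not contain equal activatable zymogen.

1. Rebuild the candidates as signal peptide, entire native propeptide, PSA site, mature trypsin, and C-terminal tag. PSA cleavage must expose the exact mature N-terminus.
2. Express old and new versions together, recording yield and specific activity separately.
3. Follow activation with and without PSA. At the plateau, divide activated Vmax by untreated Vmax.
4. Confirm propeptide loss by immunoblot and the cut position by N-terminal sequencing.
5. Choose library parents from the rebuilt panel, using activation speed and that ratio.

The evidence for this design is narrow, so let your paired results decide the library scaffold. Check your intended samples too, since enterokinase can still activate these reporters and serum inhibitors can block PSA.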